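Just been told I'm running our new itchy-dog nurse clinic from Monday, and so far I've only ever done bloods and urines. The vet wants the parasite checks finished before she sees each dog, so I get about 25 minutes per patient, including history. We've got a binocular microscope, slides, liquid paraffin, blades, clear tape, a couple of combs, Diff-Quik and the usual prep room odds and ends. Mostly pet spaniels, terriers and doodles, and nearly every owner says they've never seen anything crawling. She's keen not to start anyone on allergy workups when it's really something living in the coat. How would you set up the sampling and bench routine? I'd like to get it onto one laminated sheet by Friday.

I'd use one fixed order, with fleas first because they're the commonest culprit and owners rarely see them.

Spend five minutes on history: where the dog itches, affected pets or people, fox contact, and the parasite product and last dose date for every animal at home.

Allow eight minutes for sampling. Comb the rump, tail base and belly, then rub the whole coat over a clean surface. Remove the hair and halve the dry debris, even if it looks clean. Scatter half on white blotting paper, add three drops of water and leave ten minutes to dry. Mount the rest in paraffin. Press tape onto scurf for Cheyletiella and lice, and check between toes for orange harvest mites. Take three broad superficial scrapes in paraffin from crusted ear margins, elbows or hocks for Sarcoptes. For Demodex, squeeze any bald patch and scrape until capillaries ooze, or pluck hairs from faces and feet. Clip doodles first. Finish with a tape from red or greasy skin.

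Keep ten minutes for the bench. Coverslip the scrapes and brushings and scan these and the scurf tape at x4, then x10, with the condenser lowered. Tap the paper clean and look for red-brown halos, since microscopy alone often misses traces of flea dirt. One halo, or one dark red comma on the slide, counts, though bloody crusts also stain paper. Stain the cytology tape in Diff-Quik, skipping the fixative, and look for yeasts and bacteria under oil with the condenser raised. Use the last two minutes to record sites and findings.

Put "not seen does not mean absent" on the sheet. Scrapes miss half or more of scabies cases, so agree with your vet that negative dogs get an eight-week isoxazoline trial before allergy workups.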